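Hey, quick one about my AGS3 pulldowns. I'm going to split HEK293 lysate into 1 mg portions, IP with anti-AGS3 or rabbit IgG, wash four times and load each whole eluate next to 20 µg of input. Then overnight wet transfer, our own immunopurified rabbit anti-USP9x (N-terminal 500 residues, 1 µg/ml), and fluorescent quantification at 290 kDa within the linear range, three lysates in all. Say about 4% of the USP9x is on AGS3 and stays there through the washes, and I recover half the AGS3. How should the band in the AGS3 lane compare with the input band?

On your numbers, the two bands should be about equal. Of the USP9x in 1 mg of lysate, 4% is on AGS3, and recovering half the AGS3 brings down 2% of the total, assuming bound and free AGS3 are captured alike. That is the USP9x content of 20 µg of lysate, exactly what you're loading as input. Incomplete transfer at 290 kDa should affect both lanes similarly and largely cancel.

With a homemade antibody, I'd ask whether that band is really USP9x. A cross-reacting protein in the lysate could inflate the input and lower the ratio, while one enriched on the beads could raise it. To matter, though, it would have to run at almost the same position as USP9x and give a substantial share of the signal there. Relatively few proteins are that large, and your antibody has been immunopurified, so that would be quite a coincidence. Extra bands elsewhere on the blot don't enter the measurement. That includes the rabbit IP antibody, which your secondary will detect, but whose heavy chain runs near 50 kDa on a reducing gel. Anything at 290 kDa that simply sticks to beads or antibody will also appear in the IgG lane, which you can subtract.

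So the arithmetic holds. Expect little or nothing at 290 kDa in the IgG lane and an AGS3-lane band about as strong as the input, a ratio of roughly 1:1 with ordinary scatter across your three lysates.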